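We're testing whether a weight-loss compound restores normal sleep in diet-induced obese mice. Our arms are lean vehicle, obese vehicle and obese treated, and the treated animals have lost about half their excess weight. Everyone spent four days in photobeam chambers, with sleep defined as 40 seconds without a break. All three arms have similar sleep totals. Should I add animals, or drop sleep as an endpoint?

Change the measurement before deciding either. Your vehicle arms would be expected to differ by about one to two hours of sleep a day, and photobeam scoring can flatten exactly that gap, leaving nothing for a drug to reverse. More animals will not remove a systematic error, and neither will a 20, 30 or 50 second definition.

1. Keep the existing results as a locomotor endpoint, using each mouse's counts per lighting phase and per two hours. Say explicitly that they neither show nor exclude a sleep effect, because sleep and activity need not change together.
2. Repeat the three arms with EEG/EMG, using telemetry plus video tracking if you also want movement. Verify that obese controls keep their usual weight trajectory.
3. Confirm the lean versus obese difference, then compare treated mice with obese controls.
4. For a cheaper future screen, record the candidate alongside EEG. Subtract EEG sleep from proxy sleep for every mouse, and average by arm and phase. Differences between those averages must be much smaller than the drug effect you seek. Longer cutoffs and other sensors are unproven here, and any tuned setting needs testing in fresh animals.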